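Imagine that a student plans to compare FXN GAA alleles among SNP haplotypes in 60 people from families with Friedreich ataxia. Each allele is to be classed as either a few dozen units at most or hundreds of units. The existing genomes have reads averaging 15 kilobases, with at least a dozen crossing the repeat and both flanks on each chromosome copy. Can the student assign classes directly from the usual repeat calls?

Fresh amplicon sequencing is needed at this Alu-embedded repeat when precise lengths would otherwise come from short reads, whose callers can mis-size or miss longer normal alleles. These genomes consist of long reads that cover both alleles, so the method follows from what each read contains.

A read anchored in both flanks holds the entire tract from one chromosome. If the tract occupies L bases, that read gives a count of n = L/3. Grouping reads by chromosome copy and taking each group's consensus gives two counts per person. Each group has at least a dozen reads, so neither allele goes unobserved.

Now write a consensus count as the true count plus an error, e. More reads reduce the random part of e but leave any systematic part, so the count need not be exact. Its class, however, changes only if e carries it across the dividing line. An error of a few units cannot turn dozens into hundreds, or the reverse.

The existing genomes therefore suffice. The student should run the usual long-read caller, assign the classes and compare haplotypes.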